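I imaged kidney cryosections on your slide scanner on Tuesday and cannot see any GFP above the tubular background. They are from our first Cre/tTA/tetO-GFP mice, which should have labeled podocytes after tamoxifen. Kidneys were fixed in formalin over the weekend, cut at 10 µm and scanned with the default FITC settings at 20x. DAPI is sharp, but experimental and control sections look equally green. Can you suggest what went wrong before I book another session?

Most likely, the weekend in formalin weakened the GFP and increased the kidney's already strong tubular autofluorescence. Since these are your first mice, failed induction is also possible.

Try rescuing spare sections with an anti-GFP antibody overnight at 4°C, typically at 1:500 to 1:1000, followed by a far-red secondary such as Alexa Fluor 647, where background is much lower. Include your negative control and known GFP-positive tissue, and costain for nephrin or podocin to locate podocytes. If background persists, apply 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, testing one slide first because it can add far-red haze.

Before booking, inspect the glomeruli on an ordinary fluorescence microscope. Staining only in induced animals means the model works. On the scanner, use the Cy5 channel, set exposure on positive glomeruli, and keep it identical across slides.

For new kidneys, fix slices in fresh 4% paraformaldehyde for two to four hours at 4°C, then cryoprotect overnight in 30% sucrose and freeze in OCT.

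If the positive control stains but podocytes remain blank even with shorter fixation, confirm all three alleles and make sure the mice receive no doxycycline, which switches tTA off. Then test for stop cassette excision and for tTA and GFP mRNA, ideally in isolated glomeruli, to separate failed recombination from failed expression. A stop-tTA line that works elsewhere can give nothing in a new cross, so if Cre is active but tTA is absent, pilot a different one.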